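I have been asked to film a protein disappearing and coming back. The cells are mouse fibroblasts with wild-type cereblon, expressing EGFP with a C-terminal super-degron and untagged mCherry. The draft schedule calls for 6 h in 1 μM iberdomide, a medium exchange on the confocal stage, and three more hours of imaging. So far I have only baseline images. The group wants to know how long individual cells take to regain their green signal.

A movie ending three hours after washout could pass off a temporary rebound as recovery. After 0.1–1 μM, this reporter climbs at 3 h and sinks again by 6 h, when my camera would already be off.

Could I just exchange the medium again? A second wash at 2 h reportedly doesn't help. Retained drug might be responsible, but that is unproven, and heavier washing is untested.

So the dose is what I should change. Even with ordinary mouse cereblon, 10 nM halves the signal in about half an hour, nearly as fast as 1 μM. I can then expect roughly 70% of baseline at 3 h, and about the same next day.

I'll treat chambers for 6 h with 1, 3, 10 or 30 nM, alongside identically washed vehicle and continuously treated chambers. I'll image before dosing, frequently from washout to 3 h, and again at 6 and 24 h, expressing background-corrected green over red relative to vehicle. The movie gets the lowest dose that depletes enough and holds its recovery at both late times.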